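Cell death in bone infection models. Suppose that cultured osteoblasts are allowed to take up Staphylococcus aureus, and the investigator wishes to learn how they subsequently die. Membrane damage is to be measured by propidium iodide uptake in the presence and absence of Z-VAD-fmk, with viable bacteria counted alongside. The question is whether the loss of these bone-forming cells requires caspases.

An inhibitor comparison cannot settle this question. Besides caspases, Z-VAD-fmk inhibits purified staphopain A, a protease secreted by the bacterium. This enzyme speeds death in infected epithelium, which makes it a possibility to consider in osteoblasts. Matching bacterial counts leave that possibility open, because an enzyme can be blocked while the bacteria survive.

The first experiment to try is a drug-free infection of normal and caspase-deficient osteoblasts. Less death in the deficient cells is evidence of a requirement, whereas caspase activation alone is not. Until such evidence is in hand, record any osteoblast death that the drug prevents as "Z-VAD-fmk-sensitive".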